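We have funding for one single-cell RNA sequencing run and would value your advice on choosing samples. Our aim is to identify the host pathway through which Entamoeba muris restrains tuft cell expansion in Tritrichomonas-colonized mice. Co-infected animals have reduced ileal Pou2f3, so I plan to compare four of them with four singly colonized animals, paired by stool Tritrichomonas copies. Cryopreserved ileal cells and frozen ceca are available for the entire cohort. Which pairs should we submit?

Choose your pairs by Tritrichomonas qPCR on cecal contents, and hold the sequencing until you have those values. Mice matched on stool can differ in cecal burden, which tracks tuft transcripts, so your apparent suppression pathway could merely reflect less stimulation. Succinate levels and ileal qPCR are unreliable substitutes.

Across the cohort, model Pou2f3 on cecal copies, infection group and sex. If co-infected mice remain lower at equivalent burdens, submit same-sex pairs from that overlapping range. If one line describes everyone, suppression is not excluded, but you have little basis for spending the run on it.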